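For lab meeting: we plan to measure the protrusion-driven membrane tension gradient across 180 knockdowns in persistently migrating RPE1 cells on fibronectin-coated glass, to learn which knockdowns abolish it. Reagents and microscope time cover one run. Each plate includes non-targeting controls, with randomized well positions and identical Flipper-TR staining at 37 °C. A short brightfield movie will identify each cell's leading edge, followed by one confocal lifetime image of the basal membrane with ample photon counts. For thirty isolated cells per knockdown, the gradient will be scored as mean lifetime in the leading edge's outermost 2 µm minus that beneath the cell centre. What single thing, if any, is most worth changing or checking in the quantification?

With only one run, I need a score that falls to zero when the protrusion-driven gradient disappears. Plate and staining differences worry me little, given randomized wells, controls on every plate and a subtraction within each cell. Photon counts are ample, and thirty cells bring the standard error below a fifth of the cell-to-cell spread. Flipper-TR also responds to lipid composition, but a uniform change caused by a knockdown should largely subtract out.

That subtraction assumes the two regions sample comparable membrane, though. A lamellipodium is roughly 100–200 nm thick, while a confocal section is closer to 700 nm or more. In the outermost 2 µm I would therefore collect light from the dorsal and basal membranes together, however carefully I focused. At the centre, where the cell is several micrometres tall, I would collect basal membrane plus any labelled endosomes just above it.

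Would that matter? The free dorsal membrane and the fibronectin-attached basal membrane need not share the same lipid packing. If they contribute equally at the edge, about half their lifetime difference enters the score, even with no front-to-back gradient in either. Internalized probe, which generally has a shorter lifetime, could add to the contrast. I don't know the size of this offset in these cells, but the expected signal is itself only a fraction of a nanosecond. A knockdown could abolish the real gradient and still score positive, while another could become a hit just by thickening the edge. The non-targeting controls would carry the offset too, so they would appear to validate the assay.

I need a reference with similar geometry and no protrusion. Thin, stationary stretches of the same cell's margin also put both membranes in the focal volume, and the planned movie already identifies them. Similar intensity per pixel would give a rough check that the amounts of membrane match.

The reference region is what I would change, since using the centre risks ranking knockdowns by cell shape. I would score the protruding edge minus an equally wide, intensity-matched strip of non-protruding edge, which needs no extra imaging.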